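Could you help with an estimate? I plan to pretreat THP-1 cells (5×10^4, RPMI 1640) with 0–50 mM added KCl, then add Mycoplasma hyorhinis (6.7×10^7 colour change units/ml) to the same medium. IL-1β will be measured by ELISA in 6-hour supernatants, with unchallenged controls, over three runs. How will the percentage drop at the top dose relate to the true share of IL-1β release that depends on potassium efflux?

If I imagine this estimate turning out wrong despite clean controls, I first suspect that the salt suppressed the cells generally. Unchallenged wells release almost no IL-1β, so they couldn't reveal that. To mislead seriously, though, KCl would have to remove a sizeable part of the cells' capacity to make cytokine. Adding 50 mM raises osmolality by roughly 90–100 mOsm/kg, which THP-1 cells generally tolerate for six hours. I'd expect a modest effect, well short of a convincing false block.

Next I wonder whether efflux could continue at the top dose, making the drop too small. RPMI supplies about 5 mM potassium, so the total is about 55 mM, normally enough to suppress most efflux-dependent NLRP3 activation. Because the mycoplasma goes into the same medium, that block persists throughout the challenge, provided the inoculum volume is small.

So I expect the percentage drop, after subtracting the matching unchallenged values, to approximate the true potassium-efflux-dependent share, with no large bias in either direction. A curve that flattens towards 50 mM would support that reading. Challenged wells with 50 mM added NaCl, plus TNF measured in the same supernatants, would cheaply size any small nonspecific contribution.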